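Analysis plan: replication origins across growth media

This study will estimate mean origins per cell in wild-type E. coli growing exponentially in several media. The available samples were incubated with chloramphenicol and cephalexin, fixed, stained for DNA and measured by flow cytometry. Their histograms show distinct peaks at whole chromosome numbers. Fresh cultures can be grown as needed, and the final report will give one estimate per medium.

Primary estimates will come from fresh cultures given rifampicin (300 µg/ml) and cephalexin (36 µg/ml) simultaneously. Despite its rapid block of translation, chloramphenicol is slower to end initiation, allowing cells close to firing to double their final chromosome number. Those cells still form distinct peaks, so histogram quality cannot validate the archived counts.

Incubation will last about four hours, with sampling in each medium until the distribution is stable. We will compute Σ n·f(n), where f(n) is the proportion of cells containing n chromosomes. Unresolved histograms will not be scored.

Archived values will be labelled "chromosomes per cell after chloramphenicol runout". Provided division was blocked and replication finished, they will serve as upper bounds that may be around a quarter too high. They will be neither rescaled nor pooled with rifampicin values.

Because evidence across laboratories is inconsistent, half of each fresh culture will instead receive chloramphenicol (200 µg/ml) with cephalexin. The ratio of paired means will estimate the excess in that medium, relative to rifampicin, which may itself allow some late initiation.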